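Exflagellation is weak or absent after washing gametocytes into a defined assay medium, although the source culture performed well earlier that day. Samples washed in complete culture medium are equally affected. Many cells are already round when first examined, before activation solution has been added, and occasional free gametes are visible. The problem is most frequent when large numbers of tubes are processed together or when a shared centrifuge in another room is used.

The gametocytes are most likely activating early because they cool during washing. Rounded cells and free gametes before stimulation show that activation has already happened, and each male only responds once. A drop of about 5°C can be enough, which fits with large batches and trips to another room.

Keep medium, tubes and tips at 37°C, work on a heat block and handle two to four tubes at a time. Use one short spin, about 500 g for 1 to 2 minutes in microtubes, in a nearby prewarmed centrifuge. If you must use the shared one, check that it hasn't been left chilled and carry tubes in an insulated warm block.

Rising pH may contribute, because bicarbonate media lose CO2 while tubes wait. Use freshly gassed medium with 25 mM HEPES at pH 7.3 to 7.4, and keep caps closed.

To confirm, split one culture into unwashed, quickly warm-washed and routinely washed samples. Score rounding before activation, fixing immediately so that the slide itself doesn't trigger it, then count centres about 15 minutes after activation for P. falciparum. Measuring temperature and pH in a dummy tube along the usual route will show which is drifting.

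If warm washing still triggers them, let the cells settle in the incubator and exchange medium there. Activated samples can't be rescued, so start again from the source culture.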